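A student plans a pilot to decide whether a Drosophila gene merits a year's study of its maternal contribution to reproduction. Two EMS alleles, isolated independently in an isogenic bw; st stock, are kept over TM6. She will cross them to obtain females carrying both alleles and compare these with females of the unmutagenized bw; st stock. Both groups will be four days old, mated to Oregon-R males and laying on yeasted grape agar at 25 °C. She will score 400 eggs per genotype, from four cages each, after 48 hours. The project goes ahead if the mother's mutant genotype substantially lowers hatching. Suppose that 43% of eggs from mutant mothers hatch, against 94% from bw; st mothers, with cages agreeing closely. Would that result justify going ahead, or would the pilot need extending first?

An unhatched egg looks much the same whether it was never fertilized, died of its own genotype or was poorly provisioned, so the issue is whether anything other than the mother's genotype could produce this deficit.

Losing about half the eggs might suggest a segregating zygotic lethal. However, the fathers are Oregon-R, so every embryo receives a wild-type copy of the gene. Dominant lethality of one allele could kill half, but both alleles are maintained in viable, fertile heterozygotes over TM6, which argues strongly against it. The balancer itself is absent from the test mothers and cannot be killing their offspring.

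Other EMS lesions could depress hatching in homozygous mothers, but these females carry two independently mutagenized chromosomes, so unrelated recessive hits should be complemented. A shared second hit is unlikely, and any defect in the isogenic parental stock would also appear in the controls, which hatch at 94%. That figure also shows that the males, agar and incubation conditions are adequate. Slow development is a poor explanation, since 48 hours is about twice the normal time to hatching at 25 °C, and close agreement among cages argues against a dried plate or a chance group of unmated females.

The mutant mothers might lay unfertilized eggs because they mate less, store sperm poorly or make defective eggshells. The count cannot distinguish these possibilities from embryonic arrest, but each would still be an effect of maternal genotype on reproduction, which is the stated criterion. Separating them belongs to the project itself.

A fall of 51 percentage points, consistent across four cages per genotype, is far beyond sampling error. The result would justify going ahead with high confidence, and the pilot needs no extension.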